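## Inhibition from fast trains outlasts the light

When mouse secondary motor cortex is silenced by exciting GABAergic neurons that virally express ChrimsonR, 2 ms pulses at just 10 Hz completely suppress neighboring neurons. Faster trains leave inhibition after the light ends. Choosing a high rate to guarantee silencing can therefore mislead: if inhibition reaches the next task epoch, a deficit arising there could be assigned to the illuminated one.

One untested explanation is that the circuit recovers slowly. Another is that the opsin keeps GABAergic cells firing well after each pulse. Either way, use the lowest rate that silences fully.

## Pulse rates for cortex and colliculus

In secondary motor cortex, use 10 Hz with 2 ms pulses of 635 nm light at 2 mW, measured at the patch cable tip. In the lateral superior colliculus, use 20 Hz at the same pulse width and power, because lower rates silence it only partly. Allow at least two months for expression.

These settings are established for local firing in awake Vgat-IRES-Cre mice with high-titer virus and 200 µm fibers. They may not transfer to other regions, weaker or transgenic expression, other opsins, transcranial light or cells far from the fiber.

## Checking suppression and recovery

If your preparation differs, make optrode recordings in awake animals matching your behavioral cohort's expression. Interleave no-light trials and epoch-length trains at 5, 10, 20 and 40 Hz, about 20 each, allowing full recovery between trials. Exclude light-excited cells, whose spikes mask suppression, and compare firing during and after trains with no-light firing. If inhibition lingers, lower the rate. If firing returns between pulses, raise it. If no rate avoids both problems, adjust power or pulse width. This detects lingering inhibition without identifying its cause.

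## When faster trains or continuous light are right

Keep a fast train if it silences fully and firing recovers promptly, especially when slower pulses let spikes through. Fast trains also suit whole-trial silencing with ample recovery time between trials. With a fast-closing direct inhibitory opsin, use continuous light, because suppression depends on ongoing photocurrent.

When you use ChrimsonR in GABAergic neurons to isolate one task epoch, set the rate separately for each region, and choose the lowest that silences it fully and lets firing recover promptly.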